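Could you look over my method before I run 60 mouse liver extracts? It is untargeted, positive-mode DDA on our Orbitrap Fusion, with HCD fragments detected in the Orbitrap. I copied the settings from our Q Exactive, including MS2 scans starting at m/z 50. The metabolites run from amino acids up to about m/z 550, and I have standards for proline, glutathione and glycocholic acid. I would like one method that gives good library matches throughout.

Raise the fixed first mass to m/z 85. On the Fusion, HCD fragments above roughly five times the first mass can be poorly detected. Although 50 works on your Q Exactive, here it puts the useful limit near 250, weakening the heavy fragments that identify larger metabolites. Starting at 85 moves that limit to about 425.

Experience differs between labs, so check this before running the livers.

1. Acquire your three standards with first masses of 50, 70, 85 and 100, keeping collision energy and ion filling settings unchanged.
2. Compare absolute intensities of the heavy fragments and surviving precursor, especially for glycocholic acid. Keep the lowest start that preserves the ions you need.
3. Tune collision energy afterward, beginning with stepped normalized energies of 10, 30 and 50%.
4. Compare spectra head-to-tail with references over their shared range, judging heavier compounds separately.

You will lose amino acid fragments at m/z 70, 72 and 84, including proline's main one. Recover them with an additional injection starting at 50 for precursors below about 250, and validate that too.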